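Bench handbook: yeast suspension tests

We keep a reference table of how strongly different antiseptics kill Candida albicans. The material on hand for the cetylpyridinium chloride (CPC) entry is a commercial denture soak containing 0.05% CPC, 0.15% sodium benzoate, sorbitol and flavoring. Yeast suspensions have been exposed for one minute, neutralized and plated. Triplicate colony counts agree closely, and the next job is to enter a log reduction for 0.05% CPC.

1. Run pure 0.05% CPC beside the soak before entering anything. Ingredients that kill nothing themselves can suppress an antiseptic, so the soak may greatly understate CPC, however well its replicates agree.
2. Include CPC plus 0.15% sodium benzoate, and ideally the base without CPC. Aromatic anions are the first suspects with cationic surfactants. Using mM = 10,000 × percent (w/v) / molecular weight, the soak holds about 10 mM benzoate against 1.5 mM CPC. Evidence for this antagonism is limited and comes from virus work, so these tubes check it for yeast.
3. Match pH, soil load and exposure time, and verify neutralization, so that only composition differs.
4. Calculate log10(control count / treated count) with identically handled controls. A drop on adding benzoate, beyond replicate scatter, shows antagonism. If both treatments leave no colonies, shorten the exposure, because empty plates conceal differences.
5. Compare the mixture with the soak. A remaining gap points to another ingredient or a different CPC content.
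6. Enter the pure solution's value under CPC. File the existing counts under the product's name, since they describe the whole formulation.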